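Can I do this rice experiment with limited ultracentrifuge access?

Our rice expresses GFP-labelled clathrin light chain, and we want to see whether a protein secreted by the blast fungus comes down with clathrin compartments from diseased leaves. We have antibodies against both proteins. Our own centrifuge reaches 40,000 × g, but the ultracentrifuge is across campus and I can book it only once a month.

Your own machine reaches the fraction I would try first. Homogenize heavily infected leaves without detergent, clear the debris, and spin at 30,000 × g. Gently resuspend that pellet in the same buffer and use it for anti-GFP capture.

People reach for 100,000 × g because of the small diameter of coated vesicles. In plants, however, clathrin stays on through arrival at the early endosome. That is the likely reason effectors co-purify mostly from the slower pellet, even when both pellets look promising before capture.

This pattern comes from an oomycete infection of Nicotiana and is not established for rice blast. Use one booking to spin your 30,000 × g supernatant at 100,000 × g and run both pull-downs side by side. Load equal leaf equivalents, then judge by the fungal protein eluted, both overall and relative to captured GFP-clathrin.

Make sure the beads leave behind chloroplast, Golgi and endoplasmic reticulum markers, as well as a fungal protein that remains extracellular. If the slower pellet wins, routine preparations can stay in your lab.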